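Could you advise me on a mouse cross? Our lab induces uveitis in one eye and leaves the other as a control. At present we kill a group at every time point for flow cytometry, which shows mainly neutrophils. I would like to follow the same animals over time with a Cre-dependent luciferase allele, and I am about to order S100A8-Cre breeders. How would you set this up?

Order LysM-Cre instead. Although S100A8-Cre is nominally more specific, it may show no dependable difference between eyes in live animals, possibly because nearby skin also shines. What counts is whether the eye stands out from its surroundings.

That background is strong and shifts between sessions, so at each one subtract control eye flux from inflamed eye flux and divide by head fur flux. Support for this driver choice is slim, so check that a few induced mice score above baseline and shams before expanding. Keep some cytometry, since LysM also labels other myeloid cells.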